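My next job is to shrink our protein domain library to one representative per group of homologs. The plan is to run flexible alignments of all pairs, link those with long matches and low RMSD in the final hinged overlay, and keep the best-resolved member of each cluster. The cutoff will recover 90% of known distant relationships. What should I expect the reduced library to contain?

Similarity here gets measured only after each structure has been adjusted to suit its partner. Such adjustment cannot tell whether it is forgiving a distortion or concealing a real difference. Things made from a common stock of pieces look alike once each piece can be placed on its own.

Helices and hairpins are that common stock, so unrelated domains will get much lower RMSDs too. At our chosen sensitivity I expect extra false links, and one false link can join two clusters. The library will probably look pleasingly compact while lacking some families altogether. I can't say how many, and charging more for hinges won't remove the cause.

The links should rest on rigid RMSD over the flexibly chosen matches. I'll export the N residue pairs, return to the unbent Cα coordinates, and fit a single superposition, retaining even the worst-fitting pairs. Then I'll tune m and the cutoff for RMSD − mN at the same 90% sensitivity, check rejection of unrelated pairs on held-out superfamilies, and cluster on that score.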